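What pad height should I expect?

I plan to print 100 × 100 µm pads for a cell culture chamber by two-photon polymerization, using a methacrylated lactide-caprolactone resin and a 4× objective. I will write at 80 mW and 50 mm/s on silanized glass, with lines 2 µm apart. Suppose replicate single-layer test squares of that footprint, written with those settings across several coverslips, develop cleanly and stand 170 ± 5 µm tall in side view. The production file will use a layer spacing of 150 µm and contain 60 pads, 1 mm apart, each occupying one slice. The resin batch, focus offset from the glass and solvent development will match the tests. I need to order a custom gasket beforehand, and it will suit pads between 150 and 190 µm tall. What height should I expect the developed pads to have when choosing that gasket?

Each pad occupies one slice, so its height is set by how far the polymerized region extends above the glass in a single pass. With a 4× objective, the low numerical aperture stretches the focus a long way along the optical axis, and a single layer 170 µm tall is quite plausible. Your test squares have already measured that height, after development, for the footprint and exposure you intend to use.

The 150 µm layer spacing might look as though it should set the height, but it only tells the printer how far to move between successive slices. With one slice, there is no second exposure to position, and the spacing does not trim the cured material to 150 µm. It would matter if you stacked layers, which your file does not do.

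The other things that could change the height are covered by your tests. Focus offset determines how much of the focal volume is buried in the glass, and you are keeping it the same. Overlap between lines 2 µm apart builds up the dose, but the test squares had that same overlap, power and speed. Shrinkage during development is already included in the side-view measurement, and you are using the same resin batch and solvent procedure. Clean results across several coverslips also make it unlikely that you measured one lucky print.

Going from test squares to 60 pads should not introduce a new exposure effect. At 1 mm spacing, there is about 900 µm of unwritten resin between neighbors, which is far more than the lateral width of the focus or the distance over which I would expect reactive species to matter. Each pad should behave like another isolated test square.

Expect developed pads about 170 µm tall, with scatter similar to the ±5 µm you measured. That puts them in the middle of the gasket's range, with 20 µm to spare on either side, or four times your quoted variation. I would be quite confident in that estimate, since it comes from a direct measurement of the same structure made the same way. Go ahead and order the gasket for 150 to 190 µm.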